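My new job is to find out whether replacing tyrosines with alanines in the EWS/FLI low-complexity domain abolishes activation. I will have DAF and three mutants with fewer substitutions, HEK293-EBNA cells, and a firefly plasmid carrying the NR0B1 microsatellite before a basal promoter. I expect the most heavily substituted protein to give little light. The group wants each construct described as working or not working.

That plasmid cannot settle it alone. DAF looks almost dead on the isolated repeat but matches wild type on native NR0B1 in these cells. Neighboring factors might compensate, though a preference for the native core promoter or action outside the repeat is also possible. My other mutants need their own comparison.

I will therefore clone about 1.6 kb of NR0B1 promoter, including repeat and start site, into a promoterless vector and run both reporters from the outset. Repeat-free versions will show whether the microsatellite contributes. Wild type, empty vector and an EWS-domain deletion go on every plate, with protein levels comparable. Taking F as firefly/Renilla over the empty-vector ratio, I will choose (F_mutant − 1)/(F_wild-type − 1) as my score for each reporter.

Before claiming wild-type strength, I must titrate at matched protein levels, since agreement only at high doses would suggest saturation. Even a true match is not full function, because DAF activates roughly half as many microsatellite targets in A673 cells and fails to restore colonies. I will give the group two scores per construct and keep anything active on either reporter.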